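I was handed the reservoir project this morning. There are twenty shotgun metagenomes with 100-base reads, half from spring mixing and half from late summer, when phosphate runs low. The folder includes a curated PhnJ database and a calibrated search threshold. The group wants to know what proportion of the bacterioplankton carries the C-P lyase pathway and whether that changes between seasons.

I could simply run the phnJ search, but I would have nothing to check it against. Each read covers about 33 amino acids, little enough for another protein to pass. Even a well-curated, calibrated phnJ count can be an order of magnitude above an essential partner's and change in the reverse direction. If spring carriers are rare, background could hide much of a summer increase.

So I need phnI and phnM too, after checking co-occurrence and copy numbers in freshwater genomes. For each, I'll take hits ÷ length ÷ mean copies per carrier and divide by the average hits ÷ length of several universal single-copy genes.

Then I'll ask three questions. Do the values match within each sample, given counting noise and single-copy scatter? Do the best hits name the same lineages? Do all three shift together between seasons?

If not, I'll recount using shared lineages and search the leftover reads against a general protein database. I shouldn't assume phnJ is guilty, because a low partner might just lack references. Any unresolved gap goes into the report with all three numbers and a tentative preference for the lower, taxonomically believable ones.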